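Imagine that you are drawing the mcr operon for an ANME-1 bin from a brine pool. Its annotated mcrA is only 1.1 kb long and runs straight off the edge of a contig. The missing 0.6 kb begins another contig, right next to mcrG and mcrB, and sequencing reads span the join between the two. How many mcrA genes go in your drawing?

A short mcrA away from its partners deserves a look. When it sits between integrases, the DNA beside mcrBG can hold an unannotated fragment covering some of the same positions, and that hints strongly at a second locus.

But look at our pieces. One stops where its contig stops, and the other supplies exactly what is missing. Together they make a normal 1.7 kb gene, and reads physically connect them. This is an ordinary assembly break. So join the pieces and draw one full-length mcrA beside mcrBG.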